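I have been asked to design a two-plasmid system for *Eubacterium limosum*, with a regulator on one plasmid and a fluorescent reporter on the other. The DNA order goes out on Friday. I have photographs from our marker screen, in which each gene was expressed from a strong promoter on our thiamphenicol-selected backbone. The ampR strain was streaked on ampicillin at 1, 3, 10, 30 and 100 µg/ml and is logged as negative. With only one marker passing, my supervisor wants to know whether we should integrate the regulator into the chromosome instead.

I will recommend retesting ampR on carbenicillin and in broth before we commit to integration. The redesign assumes that we have no second marker, but these photographs only rule out ampicillin on agar at five doses. In this species, ampR can fail there and still select on carbenicillin plates, at roughly 15–25 µg/ml.

I cannot simply reuse the old dilutions with the new drug. Both strains could grow at 10 and neither at 30, giving me another negative. I will pour carbenicillin at 5, 10, 15, 20, 25 and 35 µg/ml, with the ampR strain and the empty-backbone control on opposite halves. My window runs from the lowest dose that completely stops the control to the highest that supports ampR. I will also titrate each drug separately in broth, starting at 0.5 µg/ml, since the reporter cultures will be liquid.

The expected range rests on thin evidence, so our own plates must decide. If a window appears, I will plate fresh transformants beside a no-DNA control and confirm the plasmid by PCR. The order should wait for that answer.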